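It is easy to take all the glow from an enzyme-activated tumour probe as evidence of enzyme activity. However, the supposedly dark, intact probe also emits. Left unwashed on tissue, it makes healthy areas look active unless its contribution is measured separately.

The error can also run backwards. Bacteria in coloured wood extract can lighten it, probably by breaking down its components. The lost colour offsets their increasing cloudiness, so growth reads low, and a sterile blank misses the change. In both cases the instrument adds the target to something else that an ordinary blank doesn't represent.

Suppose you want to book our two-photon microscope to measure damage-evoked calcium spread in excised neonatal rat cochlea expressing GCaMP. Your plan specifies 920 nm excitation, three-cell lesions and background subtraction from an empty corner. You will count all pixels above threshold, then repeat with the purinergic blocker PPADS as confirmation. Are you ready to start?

Your blank also leaves out part of the specimen. The empty corner corresponds to the sterile medium, and the epithelium's own light to the intact probe. If that light rises after injury, you will overestimate the spread.

Mouse cochlear epithelium can brighten after damage with no indicator present, probably as shrinking supporting cells alter its optics. The signal lasts about a minute, like the calcium response, and PPADS reduces it, so neither property confirms calcium. We suspect the same in rats, but you must measure it.

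Before booking, arrange for several indicator-negative littermates. A single stored reference won't serve, because the brightening appears only in some recordings. Match age, turn, depth, power, gain and lesion size, and repeat the PPADS test in them. Compare ΔF, since dim baselines inflate ratios. Report calcium where the signal follows expressing cells and clearly exceeds those controls.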